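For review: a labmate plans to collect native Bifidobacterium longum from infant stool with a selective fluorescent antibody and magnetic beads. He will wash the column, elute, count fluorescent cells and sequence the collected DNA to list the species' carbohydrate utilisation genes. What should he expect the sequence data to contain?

They may include other species' genes. Selective capture of L. acidophilus brings along unrelated bacteria, so he should check that risk here, however good the fluorescence counts look. Warm trypsin-EDTA reduces carry-over with cultured L. acidophilus, but may not suit native B. longum.

He should halve a washed, bead-bound sample and incubate one portion in 0.25% (w/v) trypsin-EDTA (37 °C, 15 minutes) before the column. He should then compare both runs' fractions by cytometry and their eluates by plating and 16S sequencing, retaining the treatment if purity improves and recovery holds.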